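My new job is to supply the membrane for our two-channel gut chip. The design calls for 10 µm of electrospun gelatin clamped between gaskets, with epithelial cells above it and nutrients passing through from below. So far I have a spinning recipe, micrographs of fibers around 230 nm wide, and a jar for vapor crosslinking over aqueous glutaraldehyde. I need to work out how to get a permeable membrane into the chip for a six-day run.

That jar will be humid, so bare fibers could fuse, even on a frame. I will spin about 175 µm of polyvinylpyrrolidone (PVP) fibers first, add the gelatin, and crosslink both over 25% glutaraldehyde for 90 minutes in the hood. The PVP should collapse into a film without filling the pores, apparently absorbing moisture while the gelatin keeps its diameter. That film supports the membrane while I clamp it dry. Then I can dissolve it, quench and rinse. Evidence for the protection is thin, so I will image an unbacked piece alongside.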